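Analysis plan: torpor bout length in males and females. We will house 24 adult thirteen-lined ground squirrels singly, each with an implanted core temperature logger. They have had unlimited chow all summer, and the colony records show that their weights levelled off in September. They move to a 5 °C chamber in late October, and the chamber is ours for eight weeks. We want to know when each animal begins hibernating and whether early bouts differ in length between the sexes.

We considered whether eight weeks allows enough time. It would not for well-fed Syrian hamsters, which are facultative hibernators that eat between bouts and can wait about three months in the cold before starting. In that species, three weeks of cold and short days followed by daily rations of 10, 5 and then 3 g cuts the wait to about a month.

Our animals are ground squirrels. They hibernate on an annual rhythm, live on stored fat, and lose their appetite in autumn of their own accord. Plentiful summer food prepares them for winter, so there is no food-related delay to overcome. We will follow the standard procedure.

1. We will feed normally until transfer, then weigh each animal and confirm that it is healthy and well fattened.
2. We will move the animals to the darkened chamber with nesting material, managing food and water under the colony's approved winter protocol.
3. We will log core temperature every 15 minutes and check the animals daily with little disturbance. Limits for intervention will be agreed with the veterinarian beforehand.
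4. We will define onset as the first fall below 10 °C. A bout will run from the preceding fall below 30 °C to the return above 30 °C, and it will count as successful only if rewarming is spontaneous.
5. We will report entry and sustained cycling separately. Animals that never enter torpor will be censored on their last day of observation, and onset will be shown as Kaplan–Meier curves.
6. We will fit log bout length in a mixed model, with sex, starting weight and bout number as fixed effects and animal as a random effect. Interrupted or unfinished bouts will be listed separately.

The main result will be the female-to-male ratio of bout length with its 95% confidence interval. It will describe early winter only.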